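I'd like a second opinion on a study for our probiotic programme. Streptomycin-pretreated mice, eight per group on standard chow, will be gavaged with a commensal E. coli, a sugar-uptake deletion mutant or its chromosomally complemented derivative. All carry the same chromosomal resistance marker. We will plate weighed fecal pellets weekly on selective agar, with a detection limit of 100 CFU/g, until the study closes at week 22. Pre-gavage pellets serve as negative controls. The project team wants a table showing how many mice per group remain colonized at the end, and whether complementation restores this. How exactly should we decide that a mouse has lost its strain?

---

What is the usual rule? A mouse is scored as cleared once its pellet gives no colonies, and it stays cleared in the table. That assumes a strain below 100 CFU/g is gone.

Could it still be there? Streptomycin opens the niche only temporarily. As the flora recovers, I expect E. coli to fall, perhaps to around your detection limit. A small population could persist in the cecum or mucus and be shed intermittently. One pellet samples very little, so a negative week could be followed by a positive one. Mice also eat feces, so a cagemate could reseed an animal that really had cleared. Over 22 weeks, I think reappearance is a realistic risk. It could particularly affect the mutant, making low carriage look like loss.

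Do other problems matter as much? The chromosomal marker should be stable, and the pre-gavage pellets address resistant background flora. Neither control tells me whether a later blank plate means absence.

Would several blanks settle it? They help, but a quiet reservoir could outlast them. Fortunately, your table concerns the end of the study. I can judge status then and look in the gut directly.

So keep sampling every mouse through week 22, whatever its earlier results. Score loss only if weeks 20, 21 and 22 are all negative and selective enrichment of cecal and colonic contents and tissue at necropsy is also negative. Score a positive week 22 pellet or necropsy culture as colonized. List mice positive only at week 20 or 21 as unresolved. Keep strains in separate cages and treat the cage as the unit when testing complementation, with several cages per group. I would label the lost category as no longer detectable, since culture cannot prove eradication.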